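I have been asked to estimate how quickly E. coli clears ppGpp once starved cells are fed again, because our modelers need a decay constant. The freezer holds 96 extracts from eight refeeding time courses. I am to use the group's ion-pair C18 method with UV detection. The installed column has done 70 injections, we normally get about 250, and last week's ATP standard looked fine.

Most people would load the vials in time order and fit an exponential to the areas. But ppGpp can separate into a sharp peak and an overlapping flat component within 30–50 injections, probably because the column collects divalent metals. If I integrate a shrinking share of each peak, I will mistake column drift for faster decay. Good ATP tells me nothing about that.

So I will strip the metals before starting. After checking that the packing tolerates pH 8, I will pump 20 mL of 5% acetonitrile, 20–30 mL of 50 mM EDTA at pH 8.0, and promptly 30 mL of 5% acetonitrile, since strong organic solvent precipitates EDTA. Then come our normal organic wash and ion-pair reloading until retention settles.

I will repeat this every 20–25 injections. That interval is only a starting guess, so a ppGpp standard goes in every tenth vial.

The late points worry me too, since even a clean column can miss basal ppGpp. If extracts spiked at those levels cannot be quantified, I will get the decay curves by strong anion exchange.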